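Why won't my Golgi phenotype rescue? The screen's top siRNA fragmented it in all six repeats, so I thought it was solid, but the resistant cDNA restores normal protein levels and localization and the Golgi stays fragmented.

The fragmentation is most likely an off-target effect of that siRNA. Six repeats show that the reagent is reliable, but its unintended targets are silenced just as reproducibly as the intended one, and picking a screen's top scorer tends to select for such effects. With protein level and localization restored, I'd believe the rescue result.

The quickest check is one plate comparing the original with three or four siRNAs that have different seeds, plus its C911 control, in which bases 9 to 11 are replaced by their complement. That largely removes on-target cleavage while keeping the seed. Run them at about 1, 5 and 20 nM and blot in parallel. If the C911 version still fragments the Golgi, and the others deplete the protein equally well without doing so, it's off-target and I'd drop the gene.

If independent siRNAs do fragment it and the C911 doesn't, suspect the rescue construct. A tag can block function while leaving localization intact, or the siRNA may remove an isoform that your cDNA doesn't supply, so try an untagged version of each relevant isoform. Timing is the less likely explanation, but if you added the cDNA after knockdown, the Golgi may not have had time to recover. Express it before adding the siRNA, ideally in a stable line. With transient expression, score only the expressing cells, since a normal band on a blot can hide a mixture of overexpressing and empty ones.

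Should the siRNAs give mixed results, use CRISPRi or an acute knockout. If knockout cells have an intact Golgi that your original siRNA still fragments, that settles it as off-target.

Before ordering anything, look through your existing images for mitotic or dying cells, and stain tubulin if you can, because mitosis, apoptosis and microtubule disruption all scatter the Golgi. I'd also put your next few hits on the same validation plate, so you have somewhere to go if this one falls.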